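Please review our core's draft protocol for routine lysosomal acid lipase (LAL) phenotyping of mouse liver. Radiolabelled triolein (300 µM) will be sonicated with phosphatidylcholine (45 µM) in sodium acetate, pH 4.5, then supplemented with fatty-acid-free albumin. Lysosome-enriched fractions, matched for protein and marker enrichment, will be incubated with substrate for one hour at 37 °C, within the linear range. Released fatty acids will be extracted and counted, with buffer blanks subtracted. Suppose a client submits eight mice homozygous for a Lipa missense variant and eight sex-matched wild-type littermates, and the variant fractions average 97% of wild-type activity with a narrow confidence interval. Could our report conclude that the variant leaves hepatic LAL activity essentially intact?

What I would have is nearly equal triolein hydrolysis at pH 4.5, so I need to work out whether that means equal LAL activity. Sampling doesn't trouble me, given eight littermate-matched mice per group and a narrow interval. The linear range rules out a plateau hiding a difference, and matching protein and marker enrichment deals with unequal preparations.

But what assigns the released fatty acid to LAL? Acid pH and lysosomal enrichment favour it without making the assay specific. Liver is rich in other lipases and carboxylesterases, lysosomal fractions carry material from other organelles, and triolein is a widely shared substrate. A buffer blank removes spontaneous hydrolysis and substrate carryover, but leaves every other enzyme's contribution in the signal.

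Could that background be large enough to matter? If LAL supplies half the wild-type signal, a 3% fall means only a 6% loss, and the conclusion holds. If it supplies a tenth, the same result means a 30% loss, with the uncertainty magnified tenfold. A deficient liver might also increase other hydrolases and conceal more. I have a recollection that LAL-deficient mouse liver retains considerable acid triglyceride hydrolase activity, though I can't be sure how much under these conditions. Nothing in the protocol measures that share, and a tight interval cannot supply it.

So I would change the readout before offering the service. I'd run each fraction with and without Lalistat 2 and compare the inhibitor-sensitive activity between genotypes. Because that inhibitor can also affect other lipases, I'd validate its concentration once against Lipa-null liver, which would also show whether the LAL-dependent signal is large enough to use.

As drafted, the assay carries a real risk of making an impaired variant look normal. I would report that total acid triolein hydrolase activity is preserved, and withhold the claim that hepatic LAL is intact until the LAL-dependent component has been measured.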